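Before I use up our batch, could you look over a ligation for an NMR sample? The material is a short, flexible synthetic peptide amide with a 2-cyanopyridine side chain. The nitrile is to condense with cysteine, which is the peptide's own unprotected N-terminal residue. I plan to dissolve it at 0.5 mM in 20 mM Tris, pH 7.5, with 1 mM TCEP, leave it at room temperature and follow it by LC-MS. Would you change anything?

Run it as you have planned. Extra salt and concentrated aminothiol, at 300 mM NaCl and 0.5 M respectively, are needed when free cysteine must condense onto both nitriles of a protein-bound dicyanopyridine. Your cysteine is part of the same chain as the nitrile and has no charged carboxylate. This is an ordinary intramolecular cyanopyridine ligation, which proceeds readily in neutral buffer. Adding free cysteine would only compete with ring closure. Watch for the loss of 17 Da as ammonia leaves, then purify the cyclic peptide as usual.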